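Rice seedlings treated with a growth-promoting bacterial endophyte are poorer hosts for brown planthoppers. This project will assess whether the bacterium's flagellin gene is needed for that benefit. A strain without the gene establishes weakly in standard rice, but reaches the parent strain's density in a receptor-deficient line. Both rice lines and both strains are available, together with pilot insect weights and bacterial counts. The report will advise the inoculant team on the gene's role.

First establish why planthoppers grow slowly on standard rice carrying the parent strain, then test which other treatments share that cause. The receptor mutation could replace reluctance to feed with physiological harm while leaving weights unchanged. Agreement in growth will thus be no proof that flagellin is irrelevant or that the line is a fair substitute.

Both lines will receive buffer, parent or knockout, with colonization verified. About 15 adults per combination will undergo 12 hours of electrical penetration recording to measure phloem uptake time. At least 24 nymphs per combination will be weighed across five days, relocated to untreated standard rice, and weighed across a further interval. Growth will be the change in natural log mass per day. Comparators will be relocated buffer controls from the corresponding line.

Where growth falls, curtailed uptake and a subsequent rebound will be scored as deterrence. Normal or elevated uptake with no rebound will be scored as apparent toxicity. Mixed patterns will receive no assignment.

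Should the fully established knockout reproduce the standard mechanism, we will report flagellin as unnecessary for eliciting it, although potentially useful for colonization. A parent-strain effect peculiar to the mutant will not be credited with the normal benefit. These criteria derive from a single aphid system, so we will confirm assignments in an independent planting.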